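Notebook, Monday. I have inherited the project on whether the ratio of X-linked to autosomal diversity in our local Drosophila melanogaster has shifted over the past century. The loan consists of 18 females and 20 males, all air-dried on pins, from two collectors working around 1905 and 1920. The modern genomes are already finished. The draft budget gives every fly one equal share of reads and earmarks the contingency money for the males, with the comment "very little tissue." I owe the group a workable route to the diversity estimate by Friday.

The ratio depends on calling heterozygotes properly, so I first need to know where the poor genomes will be. Probably they will be among the females. A heavier fly may stay damp and rot for longer on its pin, and decades in a good drawer cannot repair that. Condition seems to beat quantity here, and a 1 mg male can hold enough DNA.

That means the contingency is pointed the wrong way. I get 18 × (1/3 to 1/2) = 6 to 9 weak females, plus 20 × 0.1 = 2 weak males. I'll move about four fifths of it to the females.

For autosomes alone I would favor males. Here each brings just one X at half depth, so I'll keep both sexes, without counting on two X alleles from every female.

At the bench, each fly goes intact into lysis buffer with proteinase K, unshaken, at 56°C for two hours. Fragments should be around 50 bp, making paired 50 bp reads enough. I'll skim the libraries first and adjust shares using duplication, mapped fraction and insert length. Short inserts warn especially of poor breadth.

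Once the full data arrive, anything below 10× or 80% breadth gets flagged, then topped up if it has unread molecules. Where that fails, I'll take the commonest base at each site as a single allele. Forcing diploid calls would lose heterozygotes and distort my ratio.

I'll also check the sex labels, expecting X depth to match the autosomes in females and be half as much in males. If singletons are clearly richer in A/T than in the modern set, I'll suspect deamination and drop singletons from both periods for this comparison.

I shouldn't oversell this on Friday. The drying explanation is untested, the rates are loose, and other groups' experience is mixed. I'll compare male and female autosomal quality within each collector's series before spending the contingency.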